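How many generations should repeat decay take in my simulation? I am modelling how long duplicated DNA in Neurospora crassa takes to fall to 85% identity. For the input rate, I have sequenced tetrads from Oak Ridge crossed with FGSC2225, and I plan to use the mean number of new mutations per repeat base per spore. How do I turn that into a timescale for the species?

Most mutations in such tetrads arise through repeat-induced point mutation (RIP), which acts in each parental nucleus before the two fuse. FGSC2225 (Mauriceville) is a natural rid mutant with little RIP, even beside a proficient partner. Your spores therefore inherit a mixture of heavily mutated and almost untouched repeats. Their mean is about half the proficient rate, which would roughly double your timescale.

Fix that input first. Count each 2:2 mutation once per ascus, and trace it to a parent through flanking polymorphisms. For each parent, divide the repeat mutation count by your recovery fraction for simulated mutations in repeats, then by the number of asci and that parent's repeat length. Confirm activity by looking for abundant, clustered C-to-T or G-to-A changes.

Start the simulation with the proficient rate, letting it decline as target sites and similarity are lost. Treat Mauriceville as a separate scenario, bearing in mind that evidence is limited and it may retain some activity. A timescale for the species needs several crosses, because proficient strains vary widely.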